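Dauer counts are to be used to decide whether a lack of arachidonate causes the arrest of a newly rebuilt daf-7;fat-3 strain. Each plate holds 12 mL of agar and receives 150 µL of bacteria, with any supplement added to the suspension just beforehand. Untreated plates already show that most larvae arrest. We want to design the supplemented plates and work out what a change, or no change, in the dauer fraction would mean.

Start from what must happen for one larva to escape arrest. The supplement must be on the plate, enough must reach the animal's tissues, and it or a product must correct the defect. A dauer count reports only the end of this chain. An unchanged count therefore cannot distinguish an irrelevant lipid from one that never arrived, and the design has to secure each link.

1. **Arrival can depend on form, so use methyl arachidonate.** This is the decisive choice. Added to bacteria at seeding, the free acid can fail at a concentration where the ester rescues, presumably because the ester crosses membranes better. The sodium salt yields the same species as the acid in buffer and may share its weakness.
2. **The stock must stay intact.** At 318.5 g/mol, 31.9 mg/mL of high-purity ester in ethanol gives 100 mM. Freeze it under inert gas to limit oxidation.
3. **The dose is defined over the agar.** Stock volume equals target concentration × agar volume ÷ stock concentration, so 0.05 mM × 12,000 µL ÷ 100 mM gives 6 µL. Using the 150 µL lawn would supply eightyfold too little. Mix the 6 µL into the bacteria and seed at once.
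4. **Other influences must be equal.** Give controls 6 µL of ethanol and fix cholesterol at 13 µM, since a large excess partly rescues. Add 80–100 L1 larvae and score after 72 hours at 20°C.
5. **The arrest must be rescuable.** Confirm this with 90 nM Δ7-dafachronic acid.
6. **A negative requires proof of arrival.** Use LC-MS/MS on washed worms to look for the products 2-arachidonoylglycerol and anandamide.

Even a partial fall in dauers then implicates arachidonate or something made from it. The ester's advantage has a narrow evidence base, which you can check by adding free acid plates at the same dose.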